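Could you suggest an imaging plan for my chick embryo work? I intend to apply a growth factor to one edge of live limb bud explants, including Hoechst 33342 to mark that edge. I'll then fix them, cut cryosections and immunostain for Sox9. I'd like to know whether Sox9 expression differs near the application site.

Photograph the Hoechst and explant outline while your sections are still dry, before any buffer or mountant. Then stain for Sox9, overlay the pictures using tissue shape alone, and measure from the center of the dry Hoechst patch. Keep your comparison zones broad, as the overlay's precision is uncertain.

Staining first could erase your landmark. In fixed tumor cryosections, wetting sends live-applied Hoechst into every nucleus, even after washing. Whether limb buds behave likewise is unsettled, but an early picture protects you either way, so put it in your protocol.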